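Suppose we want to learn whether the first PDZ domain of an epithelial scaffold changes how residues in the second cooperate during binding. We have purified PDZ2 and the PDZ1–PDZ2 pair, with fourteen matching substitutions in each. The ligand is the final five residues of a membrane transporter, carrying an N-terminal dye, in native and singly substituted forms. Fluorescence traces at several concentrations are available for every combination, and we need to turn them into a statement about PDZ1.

Start with what a trace measures. For one-step binding with ligand in excess, kobs = kon[L] + koff, and displacement provides koff directly. Then Kd = koff/kon. A short labeled peptide may reveal two conformations where a longer one shows a single phase, so pair rates from the same conformation and report your choice.

The binding energy, RT ln Kd, describes the entire complex. With independent mutations, the energies of the protein mutant (p) and ligand mutant (l) would sum to those of the wild-type pair (w) and double mutant (pl). The departure from independence is

G = RT ln[(Kp × Kl)/(Kw × Kpl)].

State that negative G means extra weakening, since the reverse convention also exists.

Adding PDZ1 changes this by Δ = G(pair) − G(PDZ2). All eight constants in Δ come from dye-bearing pentapeptides, and nothing in the subtraction removes that condition. Substituting another peptide position retains it. Showing that a longer peptide binds equally tightly constrains Kw while leaving the mutant constants free to move. A strong distal coupling can thus pass both checks and still vanish on extension, leaving the two maps more alike.

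It follows that attribution requires Δ at a second length. Extend the peptide along the transporter's own sequence, to perhaps fifteen residues, and measure the same cycles in both constructs. If protein is scarce, choose those you will discuss plus several near zero.

Replicate several complete cycles and combine independent errors in quadrature. An uncertainty of 0.1 kcal/mol in G becomes about 0.14 in Δ, so values under roughly 0.2–0.3 carry little weight.

Finally, compare Δ between lengths. Persistence supports a PDZ1 effect for both ligands, while disappearance restricts the claim to the pentapeptide complex. Extension also moves the dye, so neither map is automatically the true one. Relocate the dye, or measure unlabeled peptides of both lengths by competition, to distinguish the causes.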